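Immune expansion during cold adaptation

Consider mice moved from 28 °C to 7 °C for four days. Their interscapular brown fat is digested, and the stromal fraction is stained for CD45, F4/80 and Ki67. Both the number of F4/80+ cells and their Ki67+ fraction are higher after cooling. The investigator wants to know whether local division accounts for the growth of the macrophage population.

The two increases may belong to different cells. F4/80 also marks monocyte-derived dendritic cells, which expand in cold brown fat. Single-cell transcripts place proliferation mainly in dendritic cells, with little in the accumulating macrophages. An isotype control cannot expose this overlap, because the staining is real.

Identity must therefore be established first. Exclude eosinophils and monocytes, define macrophages by CD64 and MerTK together, and find CD11c+MHCII+ dendritic cells among the remainder. CD11b and CD209a identify their monocyte-derived subset. At each temperature, record every subset's count per depot and cycling fraction, then back-gate the cycling cells onto these markers. Confirm with a two-hour EdU pulse on day three or four. Macrophage proliferation is supported only if labelling rises with dendritic cells excluded.

The original stain supports increased numbers and cycling of "F4/80+ myeloid cells", with dendritic cells as likely contributors. It cannot explain macrophage expansion. The dendritic cell attribution itself rests on one depot and time point without flow confirmation, so some macrophage division remains possible.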